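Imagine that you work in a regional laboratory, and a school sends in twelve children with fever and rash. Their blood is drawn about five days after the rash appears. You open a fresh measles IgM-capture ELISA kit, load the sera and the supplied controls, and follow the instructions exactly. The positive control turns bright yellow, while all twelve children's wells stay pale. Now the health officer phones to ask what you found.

Most of you would check the control values and answer, "All negative." But what made that well yellow? It could be biotinylated IgM, which sticks to the plate and grabs the streptavidin-enzyme by itself. A child's antibody needs working antigen and detection antibody too. Lose either one, and you miss every case while that control looks perfect. So run the samples again beside a confirmed measles IgM serum from outside the kit, preferably a weak one. If it reads positive, report your negatives. Otherwise, reject the run and use another validated assay.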